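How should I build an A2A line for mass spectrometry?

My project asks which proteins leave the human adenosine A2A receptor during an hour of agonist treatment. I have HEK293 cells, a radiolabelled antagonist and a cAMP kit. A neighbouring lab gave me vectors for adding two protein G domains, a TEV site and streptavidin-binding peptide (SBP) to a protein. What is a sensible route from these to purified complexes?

Put the cassette on the receptor's N-terminus, in the order protein G domains, TEV site, SBP, A2A, and keep the native stop codon. That end looks unpromising because it is short and has no signal peptide, but the fusion gives wild-type cAMP responses. The inviting long tail is where this cassette causes trouble: agonist potency drops some twentyfold while antagonist affinity remains intact.

Next, grow about three stable clones and use your radioligand to find untagged lines with similar receptor numbers. Measure cAMP over a full CGS21680 dilution series. Tagged EC50 divided by untagged EC50 should be close to one, with similar top responses. Repeat this check if you change host or receptor, as support for the design is limited to your system.

Then solubilise membranes in 0.1–0.5% dodecyl maltoside at 4:1 to 8:1 detergent to protein by mass. Clarify, dilute to 0.1–0.2%, bind to IgG, cleave with TEV, bind to streptavidin and elute with biotin. Run untransfected cells alongside. Check surface expression too, since some recovered chaperones will come from immature receptor.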